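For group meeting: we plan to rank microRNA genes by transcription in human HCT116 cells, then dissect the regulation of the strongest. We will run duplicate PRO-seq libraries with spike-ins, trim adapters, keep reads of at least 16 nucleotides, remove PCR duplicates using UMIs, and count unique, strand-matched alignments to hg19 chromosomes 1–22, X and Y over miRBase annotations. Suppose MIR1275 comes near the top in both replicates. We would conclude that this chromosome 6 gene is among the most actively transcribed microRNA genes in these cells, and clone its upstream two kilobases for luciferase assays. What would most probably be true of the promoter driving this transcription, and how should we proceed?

The ranking assumes that reads assigned to each microRNA gene originated there. PRO-seq captures nascent RNA, so differences in mature microRNA stability should matter little, and UMIs deal with PCR amplification. Replicates and spike-ins, however, cannot reveal an alignment error that recurs in every library.

Such an error is plausible because uniqueness is judged only against the reference supplied. Chromosomes 1 to 22, X and Y of hg19 omit the mitochondrial genome and do not properly represent the ribosomal DNA arrays. Both are heavily transcribed and can contribute run-on reads. With its true source absent, a read of 16 to 20 nucleotides can align uniquely to a chance match elsewhere. A microRNA annotation is only about eighty bases long, so one such pile could dominate its count. Genes would then be ranked partly by their resemblance to abundant missing sequences.

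Real transcription of MIR1275 should produce reads of varied lengths extending well beyond the hairpin, along a primary transcript. Misassignment should produce a narrow stack of short reads with little on either side. Even real transcription would not place the promoter within two kilobases, since microRNA primary transcripts often start much farther away.

The likeliest reading is that the promoter responsible is not upstream of MIR1275 at all, and belongs to an omitted source, plausibly mitochondrial or ribosomal DNA. This is a moderately confident inference, and the exact source cannot be named without the reads. Results differ between labs on whether miR-1275 RNA comes from ribosomal repeats or from its annotated gene. The luciferase construct would then test unrelated DNA.

Cloning should wait for two checks. Realign to a reference including the mitochondrial genome, unplaced contigs and a complete ribosomal repeat, then inspect the locus using only reads of about 25 nucleotides or more. If the signal collapses, drop MIR1275 and rerank. If broad coverage survives, clone around the start of that transcription unit.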